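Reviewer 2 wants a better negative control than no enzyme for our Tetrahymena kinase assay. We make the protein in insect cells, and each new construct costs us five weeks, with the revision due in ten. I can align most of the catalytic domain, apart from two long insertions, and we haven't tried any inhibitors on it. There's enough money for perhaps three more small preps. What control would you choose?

I'd use a kinase-dead point mutant, purified exactly like wild type. The reviewer's likely worry is that an insect cell kinase copurifies with your protein, which a no-enzyme blank can't address. My first choice is to change the catalytic aspartate in the HRD motif (equivalent to Asp166 in PKA) to asparagine, which usually removes activity while preserving the fold. The popular beta-3 lysine mutation is more prone to leaving residual activity. In a divergent kinase, even lysine to alanine can leave as much as half. How often that happens is unclear, but given your insertions, choose the control by its measured activity.

Ten weeks leaves no real room for a second round plus assays, so start all three preps now: the HRD mutant, a DFG aspartate to alanine mutant as insurance against poor expression or residual activity, and fresh wild type as a matched comparison. Your existing wild-type virus should do for that.

Before ordering primers, check an AlphaFold model against PKA to confirm that both aspartates sit in the active site. If either is ambiguous, substitute a mutation of the likely activation-loop phosphosite (tyrosine to phenylalanine, or threonine to alanine) or, failing that, an alanine mutation of the beta-3 lysine. Mutate your working expression plasmid and sequence the whole insert, since native Tetrahymena genes use TAA and TAG for glutamine and insect cells read them as stops.

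Assay equal amounts of each protein within the linear range for wild type, keep the no-enzyme blank, and show a Coomassie gel alongside. Similar gel filtration or thermal melt profiles will help show that the mutants are folded. If either is folded and falls to near background, you have answered the reviewer. If both retain substantial activity, suspect a contaminant, and add a high-salt wash and a second purification step to all three.

If neither mutant expresses, put those cells through the same purification anyway and assay the equivalent fractions as a mock prep. That is weaker, because it misses kinases that bind your protein, but it costs no extra weeks. I'd skip inhibitors, since you don't know what inhibits your enzyme and any hit could equally be acting on a contaminant.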